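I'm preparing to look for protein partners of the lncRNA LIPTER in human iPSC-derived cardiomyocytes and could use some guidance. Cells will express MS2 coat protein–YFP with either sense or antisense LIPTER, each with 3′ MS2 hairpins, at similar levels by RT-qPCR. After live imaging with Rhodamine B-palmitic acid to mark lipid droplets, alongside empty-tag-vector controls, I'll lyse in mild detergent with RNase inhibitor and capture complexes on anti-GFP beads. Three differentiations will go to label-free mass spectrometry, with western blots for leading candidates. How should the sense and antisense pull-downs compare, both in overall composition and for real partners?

MS2 coat protein binds the hairpins, and anti-GFP beads capture its YFP, bringing down the tagged RNA and whatever stays attached in mild detergent. Both samples therefore contain the same bait protein, bead binders and general RNA-binding proteins. Antisense LIPTER matches the length and GC content but differs in sequence and folding, so it should lack LIPTER's specific binding sites.

One might wonder whether the hairpins and their YFP load would misplace the RNA. Both constructs carry the same tag at similar expression, so tag-driven associations should appear in both, and a 3′ tag leaves the LIPTER sequence intact. Your imaging also covers this: sense signal at droplets, with none there for antisense or empty tag, would mean the LIPTER sequence directs it there. I would keep the design.

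Expect the two protein lists to overlap heavily. Coat protein–YFP, hnRNPs, ribosomal proteins, chaperones and abundant sarcomeric and mitochondrial proteins should sit near a 1:1 ratio, which is a sign of well-matched pull-downs. Real partners should be a small subset enriched in sense, often severalfold or undetected in antisense, consistently across all three differentiations. Antisense will attract a few proteins of its own, which is normal.

Rank candidates by normalised sense-to-antisense enrichment and reproducibility. On westerns, a real partner should give a clearly stronger band with sense LIPTER, with comparable inputs and YFP recovery in both lanes.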